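Stepwise food restriction is used to bring cold-acclimated Syrian hamsters into hibernation within weeks. With ample food they take months, because scarcity is a strong cue. A short experiment on well-fed animals could therefore miss the ability altogether. In general, finding no response says little about circumstances that the test never supplied.

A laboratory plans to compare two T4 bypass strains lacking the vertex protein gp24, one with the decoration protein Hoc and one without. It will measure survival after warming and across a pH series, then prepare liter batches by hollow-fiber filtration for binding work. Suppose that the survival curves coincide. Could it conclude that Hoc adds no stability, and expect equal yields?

The inference stretches a negative result from one kind of stress to another, and a component needed only under the omitted stress will always look useless. A phage in a stationary tube resembles the fed hamster: it faces a challenge, but not the revealing one. For the hamster that is hunger, and for the phage it appears to be pumped flow. The practical aims differ, since the physiologist wants to provoke the response and the phage worker wants to avoid it.

Matching curves would establish only similar heat and pH tolerance. T4 lacking both gp24 and Hoc can lose infectivity during hollow-fiber processing, possibly because Hoc reinforces the head, so the yield forecast would be optimistic. Assign that strain to low-pressure size exclusion on Sepharose 4B. If the volume makes filtration attractive, first test an aliquot alongside wild type under the intended running conditions, with an unpumped control. Divide output titer times volume by input titer times volume, and scale up only when repeat runs deliver enough.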